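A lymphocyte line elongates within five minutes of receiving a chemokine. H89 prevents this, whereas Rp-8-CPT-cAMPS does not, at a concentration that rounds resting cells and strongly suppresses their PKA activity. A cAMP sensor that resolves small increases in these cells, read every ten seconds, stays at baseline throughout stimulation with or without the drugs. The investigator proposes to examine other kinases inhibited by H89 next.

Start from binding. The Rp compound and cAMP compete for PKA's regulatory subunits. Let Ka be the cAMP concentration for half-maximal activation, I the antagonist concentration and Ki its inhibition constant. A simplified model that ignores cooperativity gives:

Activity = [cAMP]/([cAMP] + Ka × (1 + I/Ki)).

Setting this to half its uninhibited value yields:

IC50 = Ki × (1 + [cAMP]/Ka).

Stimulation therefore multiplies the antagonist requirement by:

(Ka + stimulated cAMP)/(Ka + resting cAMP).

When cAMP climbs, this factor exceeds one, and a drug that works at rest can fail. Even Gi-coupled receptors can cause this: CXCL12 promptly elevates cAMP in CEM T cells, in part via calcium. In such cases, one cuts the agonist three- to fourfold and retests before doubting H89.

Here, however, measured cAMP does not move. The factor is one, so the antagonist should remain as effective as it was at rest, and weakening the stimulus would give it no competitive advantage. The ordinary reading stands: H89 probably blocks elongation through another target. The investigator should proceed, testing candidates such as ROCK with more selective inhibitors or knockdown.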